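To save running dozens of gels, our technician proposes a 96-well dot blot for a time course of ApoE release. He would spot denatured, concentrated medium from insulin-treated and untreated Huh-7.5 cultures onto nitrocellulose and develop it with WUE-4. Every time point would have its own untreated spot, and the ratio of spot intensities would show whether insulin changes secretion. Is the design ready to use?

It needs one more preparation step. On Western blots, Huh-7.5 ApoE gives less WUE-4 signal when it carries sialic acid, and denaturing it does not prevent this. Because treatment can change sialylation, a time-matched control may not share the same bias. A spot also hides the band shifts that might warn him.

The loss of signal is known from gel-separated samples, so he should check its effect in the dot format. He should take replicate portions of treated and untreated concentrate at each time point and incubate them for an hour at 37°C, either with neuraminidase or with its buffer only. Before denaturing and spotting the rest, he should run some of each preparation on a Western to see that the enzyme collapses the upper bands into a faster one.

With digests and mocks spotted on one membrane, he can calculate the insulin-to-untreated ratio both ways. A difference exceeding replicate scatter shows that sialylation affects the comparison. I would approve the plan with digestion of every sample as its default.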